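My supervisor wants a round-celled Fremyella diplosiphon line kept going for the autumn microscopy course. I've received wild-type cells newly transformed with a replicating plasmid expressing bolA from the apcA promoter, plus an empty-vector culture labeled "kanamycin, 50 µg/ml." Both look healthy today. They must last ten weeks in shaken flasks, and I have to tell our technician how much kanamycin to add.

I'll ask for 3.5 µg/ml for the bolA line, treat that as its probable ceiling, and keep a backup near 2 µg/ml. The concentration on the control's label is over ten times higher, and even 10 µg/ml would probably lyse this strain. The likely reason, though unconfirmed, is that harder selection favors more plasmid copies and drives BolA to lethal levels.

A good first week won't persuade me to go higher. Cells can start growing at around four times the dose they can sustain, then burst a few subcultures later. At each transfer I'll spin down a little culture. If the supernatant is blue or pink, I'll take that as lysis and move to the backup.

Such mild selection may let plasmid-free cells through, so I'll test untransformed cells at both doses. If they survive, I'll rely on early passages and frequent plasmid checks while keeping the dose low. Before the course, I'll grow the empty-vector strain at the same concentration, confirm elevated BolA by immunoblot and compare cell shapes.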